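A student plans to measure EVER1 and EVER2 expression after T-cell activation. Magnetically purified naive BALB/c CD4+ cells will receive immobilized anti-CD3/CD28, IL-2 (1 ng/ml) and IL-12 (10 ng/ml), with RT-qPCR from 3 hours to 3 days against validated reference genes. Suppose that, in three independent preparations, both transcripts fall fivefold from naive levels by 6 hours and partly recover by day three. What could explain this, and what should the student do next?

The natural interpretation is that activation downregulates EVER1 and EVER2. A fivefold fall in three independent preparations, measured against validated reference genes, is convincing. At 6 hours the cells have not divided, so outgrowth of a low-expressing subset cannot explain it. Reduced transcription, faster mRNA decay or both are likely, as happens with other transcripts abundant in resting T cells. The two genes, also called Tmc6 and Tmc8, are neighbours and could share regulatory elements. Partial recovery could reflect waning receptor signalling or the transition to proliferating Th1 effectors under IL-2 and IL-12.

One might wonder whether immobilized antibodies produce a response that real antigen would not. They give a stronger, more sustained stimulus than many presenting cells do, which could affect the depth and duration of the fall. To create it altogether, however, they would have to trigger substantially different early signalling. Anti-CD3/CD28 engages the same calcium, MAP kinase and NF-κB pathways as antigen with costimulation, and nothing here suggests an exception. The form of stimulation is therefore no reason to doubt the finding.

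The next step is to establish what drives the fall and whether protein follows. The student should compare antibodies alone, cytokines alone, both and medium alone at 6 hours. Measuring unspliced or newly labelled RNA, alongside mRNA half-life, would distinguish repression from accelerated decay. Immunoblots with validated antibodies over the three days would show whether the proteins decline, probably with a lag. If they do, maintaining their expression during activation would test whether the decline matters for proliferation or cytokine production. Free intracellular zinc is also worth measuring, given the proposed role of EVER proteins in zinc handling.

The straightforward reading holds: activation under these Th1 conditions rapidly lowers both transcripts, with partial recovery by day three.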